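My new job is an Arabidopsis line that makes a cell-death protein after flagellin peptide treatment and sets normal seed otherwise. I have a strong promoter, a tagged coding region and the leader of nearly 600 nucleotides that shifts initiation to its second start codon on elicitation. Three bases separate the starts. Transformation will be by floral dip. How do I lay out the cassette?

I could frameshift the first start and call the payload off. But then one slight modification must hold back something abundant and powerful. Even a small escaping fraction matters under those conditions. I remember that plant cells with an inducible auxin gene can form extra callus on solvent alone, because the leak is already an effective dose.

My equivalent is resting translation, probably by ribosomes that never recognize the first start and so don't care about its frame. My sensitive response is death. I'd risk lesions and poor seed set, and might abandon a usable payload.

The fix is something I have to take from what's known of this leader: it needs a strong Kozak context and a spacer together, as either alone still leaks. Induction tolerates the stronger start and doesn't need the native downstream coding region.

So I'll keep the whole leader and make the first start's context adenine-rich, with a purine at −3. I'll add 15 spacer nucleotides and one frameshifting base, for a gap of 19. I'll check for accidental starts and for decoy-frame stops before the payload, then immunoblot stable lines with and without peptide.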